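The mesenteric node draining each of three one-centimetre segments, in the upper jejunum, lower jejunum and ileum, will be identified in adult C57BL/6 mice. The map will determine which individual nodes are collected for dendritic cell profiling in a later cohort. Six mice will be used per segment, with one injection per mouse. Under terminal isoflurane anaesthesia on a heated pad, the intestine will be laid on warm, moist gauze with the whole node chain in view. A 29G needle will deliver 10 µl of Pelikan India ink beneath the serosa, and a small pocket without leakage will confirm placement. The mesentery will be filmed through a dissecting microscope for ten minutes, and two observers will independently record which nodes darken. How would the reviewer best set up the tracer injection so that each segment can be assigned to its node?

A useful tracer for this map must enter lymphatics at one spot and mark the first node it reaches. Whether a given ink does both has to be learned by using it in this tissue, and the experimental evidence here is against Pelikan India ink. In the mouse intestinal subserosa it tends to form a compact deposit with no visible drainage. The proposed pocket could therefore confirm a correct injection while the film records nothing. The usual blue dyes, Evans and Chicago at 2%, have the opposite fault of spreading along the gut and nodes, which blurs the assignment.

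Black Chinese calligraphy ink, such as the AMI brand, remains near the injection site yet can mark the draining node within seconds. Why two carbon inks differ is untested, and the observations cover few products, so the purchased bottle should be tried in the ileum before the mapping cohort begins. A confined deposit with a darkened vessel and node within one minute would count as a pass.

The reviewer should recommend that substitution, with 10 µl of undiluted calligraphy ink placed through the same 29G needle, bevel up and parallel to the wall. With the camera already running, each segment can then be assigned by tracing its lymphatics and photographing the marked nodes at one minute.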